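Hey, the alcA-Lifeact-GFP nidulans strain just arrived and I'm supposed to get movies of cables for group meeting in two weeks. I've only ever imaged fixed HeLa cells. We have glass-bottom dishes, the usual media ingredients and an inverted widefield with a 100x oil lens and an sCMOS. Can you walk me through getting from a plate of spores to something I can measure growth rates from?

Grow germlings overnight in your glass-bottom dishes and film them in the same medium the next morning. Make Aspergillus minimal medium (nitrate salts and trace elements, pH 6.5) with 2% threonine plus 0.01% glucose as the carbon source. Threonine induces alcA, and the trace of repressing glucose keeps expression low. Glycerol, the usual choice for alcA, gives enough Lifeact to stabilise cables and slow them severalfold, even though colonies look normal. Check the genotype for required supplements, such as pyridoxine for pyroA4 or uridine and uracil for pyrG89.

Working away from tissue culture, rub spores off the plate into sterile 0.01% Tween 80, filter through Miracloth, wash in water and count with a haemocytometer. They'll keep in the fridge for your two weeks, but freeze some in 20% glycerol too. Set up dishes with 2 ml of medium at 10,000 and 100,000 spores per ml, and leave them unshaken for 14 to 18 hours at 28°C. Germlings usually stick to uncoated glass.

Let a dish settle on the microscope for 20 minutes at a steady, recorded temperature, ideally 25 to 28°C. You don't need CO2. Find isolated hyphae lying flat, then try a single GFP plane with low illumination, streaming 100 to 200 ms exposures for 30 to 60 seconds, since cables grow and shrink within seconds. Expect bright patches behind the tip and fainter cables growing at roughly 0.5 µm/s. If the signal is too weak, try slightly less glucose, but don't omit it. Long, meshed or sluggish cables or swollen tips suggest too much Lifeact, so raise glucose slightly, staying well below 0.1%, where the signal almost vanishes. Tips that stop during filming need less light.

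In Fiji, confirm the pixel size and frame interval, trace a cable whose end stays in focus, and make a kymograph. The distance that end travels during a growth phase divided by elapsed time gives its apparent elongation rate, which can include sliding. Even low Lifeact may slow cables a little, so compare with a separate GFP-tropomyosin strain in 2% glycerol if you can get one. For hyphal growth rates, take brightfield frames every 30 seconds for 15 minutes and track the tip.

Use the first week to try a few glucose concentrations around 0.01%, choosing the dimmest with trackable cables. Then keep inoculum, volume and growth time fixed, and aim for ten hyphae from each of three independent cultures. Start fresh dishes every evening, so a bad morning only costs you a day.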